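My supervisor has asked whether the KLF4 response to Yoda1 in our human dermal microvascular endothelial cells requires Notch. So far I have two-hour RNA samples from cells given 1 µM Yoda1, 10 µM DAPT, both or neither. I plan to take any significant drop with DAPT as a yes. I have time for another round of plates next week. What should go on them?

Use them for calcium recordings and a second inhibitor. Your DAPT dose may take about 30% off the calcium influx that Yoda1 triggers, so even a significant drop, if modest, cannot establish a role for γ-secretase or Notch. That figure is provisional, so compare influx with and without each inhibitor under your exact conditions.

Include GI254023X at 5 µM to block ADAM10, which can prevent Notch1 cleavage without noticeably reducing influx. Lower KLF4 with intact influx favours the pathway. If cleavage is blocked but only DAPT lowers KLF4, suspect calcium.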